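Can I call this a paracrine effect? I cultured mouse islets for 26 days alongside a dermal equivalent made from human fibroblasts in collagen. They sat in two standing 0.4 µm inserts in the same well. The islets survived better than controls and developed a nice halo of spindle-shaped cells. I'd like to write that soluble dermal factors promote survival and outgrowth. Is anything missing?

You need to find out whether that halo is mouse or human. Fibroblasts can show up in an adjacent insert after around three weeks and wrap its contents in matrix while leaving them viable. The route is unknown, and not every lab sees it, so test your own cultures.

Photograph the islets before washing or moving them. Then stain islets and halo together with a human-specific nuclear antibody, using dermal equivalent as the positive control and islets cultured alone as the negative. That is the decisive test, since morphology and collagen I fit either origin. Also put a nuclear stain on the well bottom and both sides of the membranes.

Give the share of wells containing displaced human cells, and show survival with and without them. When repeating, add empty neighboring inserts and inspect weekly. If cells crossed, try fresh plates at each feed and look again.

Filtered conditioned medium would support your claim if it reproduced the benefit, though failure wouldn't disprove it. Meanwhile, write, "Co-culture improved survival; contact was not excluded."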